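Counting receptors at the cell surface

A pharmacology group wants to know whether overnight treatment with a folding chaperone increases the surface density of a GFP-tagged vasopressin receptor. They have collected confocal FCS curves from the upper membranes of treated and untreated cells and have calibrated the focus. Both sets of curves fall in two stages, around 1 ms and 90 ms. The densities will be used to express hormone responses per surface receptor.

These curves arise from all the mobile fluorescent molecules in a focus about 2 µm deep, including receptors on intracellular membranes. Their millisecond transits resemble blinking. Fitting them that way overcounts surface receptors, and a treatment that redistributes receptors changes the size of the error.

Separate the pools by fitting

G(τ) = A·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τs) + f/((1 + τ/τf)·√(1 + τ/(s²τf)))] + G∞.

Here τs and τf are the surface and internal transit times, f is the internal amplitude fraction, T is the dark fraction, and G∞ is the offset. Fix the focal aspect ratio s, and start τT at 5–10 µs, keeping it far below τf.

Before counting, double the pinhole diameter on a few cells from each group. Diffusion lengthens τf, whereas an unchanged value should be modeled as photophysics.

If diffusion is confirmed, estimate surface density as (1 − f)/[A·(1 − T)·πw₀²], where w₀ is the lateral focal radius. Use each cell's own f. The estimate assumes equal detected brightness in both pools, so report the responses per receptor as approximate.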